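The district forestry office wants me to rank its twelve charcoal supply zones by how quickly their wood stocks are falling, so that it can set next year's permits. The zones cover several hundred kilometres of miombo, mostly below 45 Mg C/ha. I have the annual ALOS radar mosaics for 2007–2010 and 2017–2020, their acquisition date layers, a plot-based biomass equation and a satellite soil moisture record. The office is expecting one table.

My ranking will only be as good as the change map beneath it. Each mosaic joins paths imaged on different days, so a zone under a wet late path will seem to be regrowing. Half a decibel is 12% in power, or 1.2% annually over a decade, which could easily reorder the table.

I could regress on soil moisture, but mosaic stripes may follow it only weakly, probably partly because the provider has already adjusted the paths. Averaging would just dilute them. I need the change data to tell me which acquisitions to distrust.

I'll aggregate to one hectare in linear power and calculate 100 × (late − early) / (early × years elapsed) for all 16 early–late pairs. Within a window 240 km across track and 90 km along it, I'll split each map by days between acquisitions, giving one segment per path combination.

Each segment gets three statistics: its lower and upper quartiles of change, and the fraction of wooded pixels (over 10 Mg C/ha) above the median change across all pairs. I'll flag it if any statistic lies outside the 10th–90th percentiles for all segments and pairs in that window. Moving the window in thirds of its width or height, I'll mask an area from a pair when more than half its windows flag it.

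Then I'll average each period's full-resolution backscatter and dates, weighting each year by its surviving pairs at that pixel. I'll convert to biomass, subtract, divide by the pixel's interval and summarise by zone. For uncertainty, I'll model weighted standard error against backscatter at stable sites and propagate it with calibration error.

The advantage over moisture correction hasn't been quantified, so I must check that seams fade, stable sites stay flat and known clearings survive. I'll see whether other windows and percentiles alter the ranking, and consider dropping widely striped years. My covering note should say that period-wide bias goes undetected, brief disturbances may be missed, and stands beyond roughly 50–75 Mg C/ha saturate the signal.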